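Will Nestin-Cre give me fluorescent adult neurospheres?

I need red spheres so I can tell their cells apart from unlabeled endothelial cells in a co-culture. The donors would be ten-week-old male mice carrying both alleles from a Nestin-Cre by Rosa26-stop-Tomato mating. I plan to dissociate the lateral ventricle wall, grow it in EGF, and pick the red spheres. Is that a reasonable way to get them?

Yes. Nestin-Cre fails to label spheres when it is electroporated as a plasmid into the adult mouse ventricle wall, because that route misses the sphere-forming cells. That is the situation that calls for tamoxifen-induced GFAP-CreERT2.

Your mice inherit their Cre. It recombines the reporter in embryonic neural progenitors, so their adult descendants, including the sphere-forming cells, are already red without any plasmid having to reach them. Dissociate the wall, grow it in 20 ng/ml EGF, and pick red spheres for your co-culture as you intended.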